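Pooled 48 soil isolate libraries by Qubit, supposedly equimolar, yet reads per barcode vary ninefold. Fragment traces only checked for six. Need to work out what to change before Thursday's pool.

My best bet is that the libraries differ in how much of their DNA is sequenceable, so for Thursday I'd pool by library qPCR and measured fragment size. Qubit counts all double-stranded DNA, including fragments without both adapters. Size differences add to the error, since a 400 bp library has twice the molecules per nanogram of an 800 bp one, and short fragments cluster better on Illumina. Size alone is unlikely to explain ninefold, though.

To separate the causes, take the six highest and six lowest barcodes and run traces, qPCR and a fresh Qubit reading. Low qPCR relative to Qubit points to poor adapter addition, so pool by qPCR and remake the worst. Differing sizes mean each library needs its own molarity, while an adapter dimer peak at roughly 120 to 150 bp calls for another 0.8x bead cleanup. A changed Qubit reading suggests measurement error or evaporation. If all three look fine, suspect pipetting, especially if the outliers were added at under 2 µL.

Today, before any bench work, check the undetermined reads for the weak barcodes, in case of a sample sheet error. Map the existing reads to quick assemblies to estimate insert sizes for all 48, and plot read counts against plate position and GC content. If the high-GC isolates are consistently low, use fewer PCR cycles and a GC-tolerant polymerase in future preps.

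If Thursday's pool uses these same libraries, the read counts are your best quantification. Multiply each original volume by the target read count divided by the observed count, and remake any that barely registered.

For new libraries, run qPCR in triplicate at 1:10,000 and 1:100,000, correct for size, dilute each to 4 nM and combine 5 µL of each. Without qPCR, use Qubit with individual traces and, if possible, a shallow run to rebalance. A twofold spread is a realistic goal, with larger genomes given proportionally more.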